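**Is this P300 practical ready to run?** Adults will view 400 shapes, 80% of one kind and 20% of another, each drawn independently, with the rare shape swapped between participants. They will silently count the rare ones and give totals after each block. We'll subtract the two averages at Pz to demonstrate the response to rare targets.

**Best answer:** Most people would worry about visual differences between the shapes, but swapping them covers that.

Your subtraction does resemble ones that miss a hidden state because the signal needs a further step. Tumour cells, for instance, can admit a virus yet never light its reporter, because infection stalls. With predictive cues, the P300 enhancement probably requires using one's knowledge to prepare. Findings differ across labs, so anyone claiming to measure knowledge that way should check both speed-matched and fast-versus-slow trials.

That problem needs a prediction that someone could know but leave unused. Your shapes are drawn independently, so none predicts the next. This is the textbook oddball task, in which counted rare targets reliably evoke a larger P300. Run it and subtract as planned.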